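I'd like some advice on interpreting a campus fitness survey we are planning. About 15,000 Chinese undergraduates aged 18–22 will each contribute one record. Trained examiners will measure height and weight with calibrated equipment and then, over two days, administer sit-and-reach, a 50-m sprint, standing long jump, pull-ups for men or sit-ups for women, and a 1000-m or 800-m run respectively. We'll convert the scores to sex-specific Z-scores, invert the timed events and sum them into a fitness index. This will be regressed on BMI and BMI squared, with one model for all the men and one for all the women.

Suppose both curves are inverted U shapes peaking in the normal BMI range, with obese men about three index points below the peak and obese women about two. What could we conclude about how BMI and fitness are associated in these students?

Think of one student going through your survey. He is weighed, then stretches, sprints, jumps, pulls up and runs over two days. He may tire, but his BMI barely changes, so it still describes the body being tested. If he is obese, he moves extra mass in most events, and if very thin, he may lack muscle for power.

Could age produce the curve instead? Older students may be heavier and less active, but between 18 and 22 the likely shifts are roughly one BMI unit and a fraction of a standard deviation per test. Your three-point gap averages 0.6 standard deviations on each of five tests. Age would have to sort students very strongly by both BMI and fitness to explain that, and the fall on the thin side too. Adjustment should change little.

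You could conclude that BMI and this fitness index are nonlinearly associated in both sexes, with performance best at normal BMI and poorer towards both extremes. The obesity deficit is larger in men on their own standardised scale, although different events and sex-specific scoring prevent a direct physiological comparison. This describes an association, and does not show that changing weight would change fitness by those amounts.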